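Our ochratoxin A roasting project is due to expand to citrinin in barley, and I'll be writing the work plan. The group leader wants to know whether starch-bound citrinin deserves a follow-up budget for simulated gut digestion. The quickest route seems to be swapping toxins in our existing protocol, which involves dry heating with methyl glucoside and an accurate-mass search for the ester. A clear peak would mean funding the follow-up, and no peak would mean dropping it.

That rule could cancel worthwhile work. However well the glucoside serves for another toxin, with citrinin it increases loss and leaves little or nothing identifiable as a conjugate, even though real starch gives detectable products. Nor could I rescue the decision by counting lost citrinin as bound.

The deciding experiment needs starch and citrinin dried together, held at 140 °C for an hour, then treated with heat-stable α-amylase at 95 °C for 30 minutes. Beside it I need heated starch that meets the same amount of citrinin only on the point of digestion. Otherwise I could claim conjugates in the digest but couldn't credit them to heating.

I also have to replace the ester-only search with citrinin + sugar − H₂O − CO₂, which puts the protonated glucose and disaccharide products at m/z 369.154 and 531.207.

Should both digests look alike, my first move will be to try washing away free citrinin before adding enzyme. Should the two ions turn up mostly after co-heating, I'll recommend funding the follow-up, beginning with detection in spiked, roasted barley.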